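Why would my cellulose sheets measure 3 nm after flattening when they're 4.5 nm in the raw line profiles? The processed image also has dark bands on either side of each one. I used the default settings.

The flattening is almost certainly including your sheets in its background fit. The default usually fits a line or polynomial to every point in each scan line, so wherever a line crosses a sheet, the fit is pulled upward and too much is subtracted. The sheet drops and the neighbouring substrate sinks below zero, giving dark bands along the fast scan direction. If sheets cover a third of a line, that alone can put a 4.5 nm top at 3 nm. Your raw value is the one to trust, provided you measured it against the substrate right beside the sheet.

Go back to the raw file and remove the overall tilt with a plane fit. Mask the sheets with a threshold about 1 to 1.5 nm above the substrate, widen the mask by a few pixels to cover the edges, and include any debris. Then apply a first-order line flatten with the masked areas excluded. In Gwyddion, this is Align Rows with a polynomial of degree one and the option to exclude the masked region. If streaks prevent clean thresholding, make the mask on a roughly flattened copy and transfer it. Use second order only if the bare substrate is visibly bowed.

You'll know it has worked when the bands disappear and the steps agree with the raw profiles to within a few tenths of a nanometre. Any remaining bands usually mean that part of a sheet escaped the mask. For reporting, take the separation between the substrate and sheet peaks in a local height histogram.

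If the image is too crowded to mask, use three-point levelling on bare substrate, or measure steps directly from the raw lines. Next time, frame the scan so that every line includes some substrate, ideally on both sides, and check that the software saves data without flattening. Reprocess any earlier images treated with the defaults too, since the error varies with coverage and can look like a real difference between samples.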